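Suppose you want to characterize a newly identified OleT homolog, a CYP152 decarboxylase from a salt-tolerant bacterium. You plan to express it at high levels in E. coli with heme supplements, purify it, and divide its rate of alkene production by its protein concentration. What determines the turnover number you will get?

Only heme-bearing molecules react, so apparent turnover equals true turnover times the fraction properly loaded. Limited cellular heme leaves OleTJE and OleTLA about half loaded despite supplements, so expect your homolog to look roughly twofold too slow. Supplying heme after lysis lifts their occupancy to around three quarters. If that heme settles into vacant pockets, as is likely, working enzyme increases by 0.75/0.5, or 1.5-fold. Incubate your clarified lysate for 16 hours with 0.02 mg hemin per mg total protein, then purify, and report both occupancy and activity per heme.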